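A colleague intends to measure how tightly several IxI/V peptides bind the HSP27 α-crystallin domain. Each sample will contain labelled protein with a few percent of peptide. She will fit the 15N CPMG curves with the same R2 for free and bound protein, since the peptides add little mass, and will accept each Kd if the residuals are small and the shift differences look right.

Both acceptance tests can pass while the affinity is wrong. With the disulfide-linked dimer at 25°C and pH 7, this analysis reproduces the titration's shift differences yet overestimates Kd about tenfold. The likely explanation is that the peptide moves between bound conformations, adding relaxation that the fit absorbs by lowering the bound population.

The plan needs an HSQC titration for each peptide, taken to roughly 95% saturation. She should compare the two Kd values even if the spectra look sharp. Where they differ and the groove peaks remain faint, she should confirm her concentrations and check that a lineshape fit allowing for free-bound exchange still requires a large bound R2. She can then calculate the bound population from the titration Kd, hold it constant and let bound R2 vary. The curves will fit about as well, although the rates are not known to become more accurate.

I would approve the plan with the titrations added. She should quote their affinities and keep only those comparisons between peptides that survive both analyses.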